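When two functions depend on one piece of a molecule, a change aimed at either can remove both.

In a bacterial kinase that regulates polysaccharide production, swapping tail tyrosines for phenylalanine prevents their phosphorylation. It probably also breaks a contact between subunits, so the supposedly unphosphorylated mutant can behave like the phosphorylated protein.

In antibody mapping, a mutation restores a missing sugar on HIV's envelope to block antibodies that recognise the bare patch. It blocks antibodies to an adjacent surface too, and these are wrongly assigned to the patch.

**Apply it**

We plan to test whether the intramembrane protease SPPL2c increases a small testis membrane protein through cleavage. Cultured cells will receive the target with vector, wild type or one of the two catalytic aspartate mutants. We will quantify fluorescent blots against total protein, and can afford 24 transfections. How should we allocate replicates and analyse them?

Before counting replicates, ask whether the mutants subtract more than cleavage, since repetition reproduces a double loss faithfully.

| Change | Meant to remove | May also remove |
|---|---|---|
| Tyrosine swap | Phosphorylation | Subunit contact |
| Restored sugar | Patch recognition | Adjacent recognition |
| Aspartate swap | Cleavage | Partner binding |

Six repeats of these four conditions could give precise support to a false mechanism. Both SPPL2c aspartates can be needed to bind and protect an uncleaved partner, so both mutants can fail when proteolysis is irrelevant.

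Consider four independent repeats of six conditions. Add a PAL-motif mutant, which keeps the aspartates, and a cleavage-competent mutant altered near an aspartate to control for local disturbance. Check expression, localisation and cleavage of a known substrate, and reserve lysate for co-immunoprecipitation, corrected for target recovery.

Calculate the retained effect, R = (mutant − vector)/(wild type − vector), with its uncertainty, since a nonsignificant difference doesn't establish equivalence. R near one for any inactive mutant means that proteolysis is unnecessary. R near zero for all of them favours proteolysis only if they still bind.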